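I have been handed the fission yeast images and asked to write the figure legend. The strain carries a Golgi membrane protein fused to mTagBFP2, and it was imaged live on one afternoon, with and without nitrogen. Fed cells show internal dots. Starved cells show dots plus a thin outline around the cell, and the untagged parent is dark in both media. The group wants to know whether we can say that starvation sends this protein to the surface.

The tag is what stops me. In budding yeast, many mTagBFP2 fusions to organelle proteins give a false plasma membrane signal, present in one experiment and gone in the next. One afternoon's comparison could produce our picture without any response to nitrogen. That warning rests on qualitative observations from one laboratory, and neither fission yeast nor starvation was tested, so I need to check it here.

Our dark parent rules out only autofluorescence. A membrane marker would tell me where the outline is, but would not tell me why it is there.

I will build a GFP version with the same promoter, linker, terminus and copy number. Then I will image both strains together, fed and starved, on at least three days, keeping each day's fraction of outlined cells separate. If GFP outlines also follow starvation reproducibly, we can claim relocalization. If outlines appear only in blue, I will call them a probable tag artifact.

For now, my legend will describe peripheral signal that may be caused by the tag, and it will make no claim about transport.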